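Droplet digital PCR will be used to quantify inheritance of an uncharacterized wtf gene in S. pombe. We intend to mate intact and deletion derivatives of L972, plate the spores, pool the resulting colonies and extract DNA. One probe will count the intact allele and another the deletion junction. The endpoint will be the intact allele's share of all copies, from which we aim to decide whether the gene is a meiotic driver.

These probes cannot distinguish an inactive gene from a suppressed one. Some nominally identical stocks harbor the antidote-only allele wtf18-2, which pulls wtf13 transmission from nearly nine tenths to about half when both parents have it. Comparable effects on other natural drivers are unproven, so we will take the wtf13 procedure as our starting point.

We will rank antidote-only paralogs by similarity to our candidate's poison, sequence the closest fully in both parents, and inspect their last exons for driver-like changes. We will delete wtf18-2 and any suspected suppressor from both, then repeat the comparison with 50% before classifying the gene.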